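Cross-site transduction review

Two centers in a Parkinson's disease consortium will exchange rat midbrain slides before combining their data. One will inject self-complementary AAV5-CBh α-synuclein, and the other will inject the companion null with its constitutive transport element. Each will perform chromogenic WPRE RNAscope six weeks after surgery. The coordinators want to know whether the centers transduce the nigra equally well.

1. Do not rank centers by density. The null stains less even at 1.5 times the dose, and with the cause uncertain, faintness cannot prove underdelivery.
2. Match titers by droplet digital PCR so that inputs agree.
3. Compare anatomical spread to confirm that both centers cover the nigra.
4. Measure tissue vector DNA in a few rats per center before degeneration, because spread could mask a weak stock.
5. Review the lot and injections if null DNA falls short. If DNA agrees, accept delivery as comparable and leave the dose unchanged.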